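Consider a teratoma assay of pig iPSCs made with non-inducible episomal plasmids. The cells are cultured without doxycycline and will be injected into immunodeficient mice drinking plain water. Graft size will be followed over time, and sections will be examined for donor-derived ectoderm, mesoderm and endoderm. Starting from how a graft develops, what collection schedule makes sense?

Injected cells must survive, multiply and organize into recognizable tissues. That takes weeks to months, so waiting generally makes sections more informative.

The reasoning can fail when pig iPSCs rely on doxycycline. Their tumors can regress within days of losing it, at least on anecdotal evidence from a lone line, which calls for daily measurement and prompt collection if they shrink. These episomal cells have no drug-controlled switch and undergo no withdrawal, so the original reasoning stands. Monitor routinely and harvest at the usual eight to twelve weeks, or sooner at a humane endpoint.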